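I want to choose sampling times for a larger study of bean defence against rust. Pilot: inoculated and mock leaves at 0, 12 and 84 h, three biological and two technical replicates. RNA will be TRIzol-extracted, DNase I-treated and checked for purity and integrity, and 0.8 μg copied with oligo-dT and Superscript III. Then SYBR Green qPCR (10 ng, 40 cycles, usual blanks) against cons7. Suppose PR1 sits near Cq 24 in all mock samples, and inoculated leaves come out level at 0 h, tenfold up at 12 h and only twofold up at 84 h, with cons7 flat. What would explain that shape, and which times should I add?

An early rise followed by a decline is plausible for PR1, but inoculation does more than deliver spores. Wetting agent, rubbing or spraying, and a dark, humid incubation can each affect defence genes, and the 12 h sample falls at a different time of day from the first. However, identically handled mocks would reveal those effects, and they stay at Cq 24. The 12 and 84 h samples are also exactly three days apart, so time of day cannot explain their difference.

TRIzol can carry over genomic DNA, which SYBR Green would report if the primers amplified it. After DNase treatment, that residue should be far too small to produce Cq 24, and it would have to increase selectively in inoculated 12 h leaves to create a shift of 3.3 cycles. A no-reverse-transcriptase control at least five cycles later would put its contribution at about 3% or less.

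Oligo-dT also copies fungal messenger RNA, so fungal growth could dilute the plant share of the 0.8 μg by 84 h. That would affect PR1 and cons7 together, however, and the flat cons7 shows that dilution is slight.

The shape is therefore best read as real, transient induction. Recognition during germination and stomatal entry explains the 12 h rise, while the decline could reflect fading signalling, containment in a resistant cultivar, or suppression by haustoria in a susceptible one. Three times cannot locate the peak or exclude a second wave. The most useful additions are 6, 24 and 48 h, followed by 18, 36 and 72 h if resources allow, retaining the original times and a matched mock at each.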